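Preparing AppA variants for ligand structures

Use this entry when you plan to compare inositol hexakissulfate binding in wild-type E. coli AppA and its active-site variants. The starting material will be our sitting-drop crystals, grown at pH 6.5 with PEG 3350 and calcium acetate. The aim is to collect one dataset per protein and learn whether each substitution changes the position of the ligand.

1. Plan to soak at pH 3.0, which works for wild type and several variants. Simple soaks at the growth pH leave the site vacant, most likely because binding is weak. Expect about a hundredfold less potency in pH 5.5 acetate than in pH 3.0 glycine.
2. Warm the 30 mM inhibitor stock to 42 °C. Dilute it to give 9 mM in fresh 0.6 M glycine pH 3.0, 20% PEG 3350 and 20% glycerol. These amounts work, though others may too. The strong buffer holds the pH, and calcium acetate is excluded because it could sequester inhibitor.
3. Leave crystals for 10–25 minutes at 16 °C so that ligand diffuses in.
4. Cryoprotect in the same mixture with PEG raised to 22% and glycerol to 30%, preserving the binding conditions.
5. Screen diffraction, since the transfer can cause damage. If it worsens, try briefer soaking or gradual acidification.
6. Calculate omit maps, treating a solitary tetrahedral peak as probable phosphate or sulfate. Compare only complete ligands, oriented by the axial sulfate.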